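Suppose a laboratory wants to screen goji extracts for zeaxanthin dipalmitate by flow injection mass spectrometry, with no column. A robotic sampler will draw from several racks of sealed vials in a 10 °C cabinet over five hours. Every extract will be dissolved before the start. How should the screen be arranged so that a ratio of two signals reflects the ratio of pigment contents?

Each reading reflects both what an extract contained and what happened while it waited. Within the linear range, write S = k × C × f(t), where k is the response factor, C the starting concentration and f(t) the fraction of signal remaining after waiting t hours. Then S₂/S₁ = (C₂/C₁) × f(t₂)/f(t₁), which gives the true ratio only if f stays constant.

In LC–MS autosamplers, this ester's signal in goji extract falls approximately a tenth per hour at 10 °C and is constant at 20 °C. Removing the column leaves the cold wait unchanged, so expect the last vials to read something like two fifths low.

Why would cooling do this? Slow crystallization is the likeliest explanation, since long fatty acid chains dissolve poorly in polar solvents and cold generally reduces solubility. Sticking to the vial is also possible. The decision is the same either way, because it rests on the signal holding at 20 °C.

Dissolve the extracts in 2:1 ethanol:methyl tert-butyl ether, use amber vials and hold the cabinet at 20 °C.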